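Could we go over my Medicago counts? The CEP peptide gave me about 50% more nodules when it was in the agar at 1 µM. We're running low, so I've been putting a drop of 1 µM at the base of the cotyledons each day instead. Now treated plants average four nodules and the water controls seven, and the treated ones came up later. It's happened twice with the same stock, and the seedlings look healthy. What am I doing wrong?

Most likely 1 µM is too much for the shoot, so dilute it to 10 nM. CEP promotes nodulation through CRA2 in the shoot, and probably little of the peptide in agar gets past the root endodermis to reach it. Drops bypass that barrier, and an excess can give fewer, later nodules. SymCEP7 on the shoot promotes at about 10 pM to 10 nM, loses the effect at 100 nM and inhibits at 1 µM. Your CEP's range may differ, so run tenfold steps from 1 pM to 1 µM.

Put 10 µl on the cotyledon petioles and top it up daily for five days, avoiding runoff. Start no later than inoculation, because the root zone is only briefly susceptible.

Two other causes are less likely.

1. The stock may be carrying solvent or acid. DMSO, acetonitrile or residual TFA disperses in agar but lands on the same tissue with every drop. This matters most if your stock is dilute, so calculate the carryover and check the pH. Use an identical vehicle for the controls, ideally with no more than 0.1% solvent.
2. The stock may be contaminated or mislabelled, since both runs share it. Microbial products can trigger defences, and some CLE peptides suppress nodulation in healthy-looking plants. Check that it is the tube that worked in agar, and make single-use frozen aliquots from fresh powder if you have any.

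Compare each dose with drops of water and vehicle. Aim for 20 plants per group across several plates, and count at 7, 14 and 21 days to distinguish a delay from a lasting reduction.

If lower doses promote, use one in the middle of that range. If vehicle inhibits, change the solvent. If no dose promotes, try fresh stock, alongside small agar plates with and without the current stock at 1 µM. If only the old stock inhibits, or it no longer works in agar, replace it or have its mass checked.

If drops still fail, go back to the roots with a smaller volume. Try 50 to 100 µl of 1 µM along the young root every two days, starting two days before inoculation. Ten doses use at most 1 nmol per plant, against 50 nmol for a 50 ml plate.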